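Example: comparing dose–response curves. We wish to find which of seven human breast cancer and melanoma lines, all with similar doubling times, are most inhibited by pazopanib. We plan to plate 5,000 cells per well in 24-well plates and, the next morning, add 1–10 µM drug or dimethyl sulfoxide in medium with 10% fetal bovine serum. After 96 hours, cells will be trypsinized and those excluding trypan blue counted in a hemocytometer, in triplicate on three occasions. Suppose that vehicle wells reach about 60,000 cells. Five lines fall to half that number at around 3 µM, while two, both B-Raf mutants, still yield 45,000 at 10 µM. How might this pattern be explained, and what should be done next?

I'll start with the growth. Going from 5,000 to 60,000 cells is about 3.6 doublings, or roughly 27 hours each. Reaching 30,000 means 2.6 doublings at 37 hours, and 45,000 means 3.2 at 30 hours. Controls finish near 30,000 cells per square centimetre, below confluence for most such lines, so crowding or exhausted medium is unlikely to compress the differences. Similar doubling times also remove the usual bias towards fast growers.

Could the readout create the pattern? Trypan blue scores arrested or early apoptotic cells as alive, and detached cells may be washed away, so I cannot distinguish slower division from death. But it measures surviving cell number directly, independently of metabolism or cell size. Resuspended in 0.2 mL, controls give about 30 cells per large square, so eight squares give roughly 6–9% counting error per well across these yields. That is small beside half of control at 3 µM versus three quarters at 10 µM.

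I also wonder about exposure. Pazopanib is poorly soluble and heavily albumin-bound, so the free concentration will be below the nominal one and may level off at the top dose. All lines share the same medium, however, so this affects absolute potency much more than ranking.

I read this as a real difference: five lines have half-maximal inhibition near 3 µM, while two need more than 10 µM. A plausible explanation is that mutant B-Raf sustains MEK–ERK signalling despite inhibition of upstream receptors, and is itself poorly inhibited by pazopanib at these exposures. Two lines establish only an association. Next I would confirm the exact BRAF alleles and RAS status of all seven, measure phospho-MEK and phospho-ERK across doses at early and late times, and test whether introducing the mutant allele makes a sensitive line resistant. EdU and annexin V staining would separate arrest from death.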